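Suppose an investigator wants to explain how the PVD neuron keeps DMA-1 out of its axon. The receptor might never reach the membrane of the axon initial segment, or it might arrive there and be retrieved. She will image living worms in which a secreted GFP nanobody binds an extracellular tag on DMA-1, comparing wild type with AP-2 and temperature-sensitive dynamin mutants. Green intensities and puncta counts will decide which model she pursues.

It is tempting to predict that blocking retrieval will brighten the reporter. In fact, AP-2 loss reduces both overall green and puncta in the initial segment, whereas caveolin loss does neither. Demanding a brighter mutant could lead her to reject retrieval wrongly.

Why does the signal fall? Probably nanobody enters with the receptor and builds an internal store that dominates the image. The overlap of directly tagged DMA-1 with late endosomes fits this account without proving it. Lifelong AP-2 loss might instead lower expression, surface delivery or nanobody supply, and some puncta might be surface clusters. This uncertainty makes controls necessary, but either way green should be read as present or past surface exposure.

First, tag the endogenous gene, because excess DMA-1 spills into the axon. Include a cytoplasmic red tag, so that biosynthetic receptor is red only and receptor that has surfaced carries both colors.

Second, and most important, locate the green. Image wild type, AP-2 mutants and animals lacking the extracellular tag identically, with RAB-7 in a third color. Sum punctate and diffuse signal separately. A large endosomal share rules out reading brightness as surface abundance, and even RAB-7-negative green may be internal.

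Third, compare red signal, cell-body retention and nanobody secretion. A shortfall in production or delivery prevents assigning the dimming to uptake. Otherwise, selective loss of endosomal green supports reduced uptake.

Fourth, hold dynamin mutants and wild type at 32°C for 4 hours and count directly tagged puncta by region. Nanobody dimming is not established for this acute block. Initial-segment puncta disappear in the mutant, yet dendritic vesicles, though mostly surface-derived, persist after 5 hours at 30°C. The evidence is largely qualitative and the difference unexplained. Loss supports an endocytic origin, but persistence does not exclude one. Where puncta remain, verify the block and combine the two-color reporter, endosome markers and AP-2 loss, which itself leaves some moving vesicles of uncertain origin.

Pursue retrieval if these tests support uptake at the initial segment, and measure any surface buildup by acid quenching of extracellular pHluorin.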